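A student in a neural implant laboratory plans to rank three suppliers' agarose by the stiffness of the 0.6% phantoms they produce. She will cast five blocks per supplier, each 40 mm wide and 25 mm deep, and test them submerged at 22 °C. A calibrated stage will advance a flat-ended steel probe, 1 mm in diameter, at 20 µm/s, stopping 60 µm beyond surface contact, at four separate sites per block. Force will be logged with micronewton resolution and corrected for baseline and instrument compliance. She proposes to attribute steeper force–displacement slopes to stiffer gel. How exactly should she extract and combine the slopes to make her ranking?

Reading stiffness from a flat punch assumes a large sample, small deformation and full contact across the face. The probe radius is 0.5 mm and the block is fifty times deeper, so the base and walls should contribute little at well-spaced central sites. Travel of 60 µm is modest relative to the probe and unlikely to puncture the gel. A modulus of several kilopascals would give a few hundred micronewtons, comfortably above the force resolution.

Agarose relaxes as its network rearranges and water moves, but every test uses the same three-second ramp, so the slopes remain comparable at that loading rate. Submersion prevents drying and removes the meniscus at the contact. Seating is more relevant, since a one-degree tilt across the face takes about 17 µm to close. This produces a curved start to the trace, but once the face is seated, contact area is constant and the slope is insensitive to small errors in the contact position.

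The proposed interpretation is therefore very likely sound, and she can proceed. She should fit corrected loading force against corrected displacement by linear regression with a free intercept, using one common window beyond the initial curvature, such as 30 to 55 µm. A trace still visibly curved there should be repeated at a fresh site. Conversion to modulus is unnecessary, because the slope equals the probe diameter times the indentation modulus and the diameter never changes.

She should average the four slopes within each block, then report each supplier's mean and 95% confidence interval from its five block values. One-way analysis of variance with Tukey comparisons on those fifteen values will show which differences are resolved. The steepest mean ranks as stiffest, with suppliers left unordered wherever the interval for their difference includes zero.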